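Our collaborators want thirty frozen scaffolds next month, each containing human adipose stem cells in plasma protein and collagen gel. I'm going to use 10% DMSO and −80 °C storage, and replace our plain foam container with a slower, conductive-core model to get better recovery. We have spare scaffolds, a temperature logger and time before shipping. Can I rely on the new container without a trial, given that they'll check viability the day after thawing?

No. The cored model is the sensible default, but batch differences might explain the poorer recovery from faster containers, in which case slowing down won't help. Your collaborators' stain would also miss reduced secretion and delayed death.

Log a medium-filled vial in the loaded container, looking for a repeatable 30 minutes or slightly more from −10 to −40 °C. Then compare thawed spares with unfrozen scaffolds from the same batch at 24 and 96 hours. Ship when the dead fraction is steady, cell numbers are increasing and IL-8 is building up.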